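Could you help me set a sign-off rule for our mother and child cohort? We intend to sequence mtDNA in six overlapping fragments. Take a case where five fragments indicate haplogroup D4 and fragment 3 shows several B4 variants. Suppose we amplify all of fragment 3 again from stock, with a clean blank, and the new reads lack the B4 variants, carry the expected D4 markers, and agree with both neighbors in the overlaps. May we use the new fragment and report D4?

Yes, replace the fragment and report D4.

The case that calls for more work is one in which the odd fragment comes back unchanged from stock. It might then be the only part of the assembly that belongs to the participant, so you would need fresh evidence about the other five, and a complete resequencing if that evidence went against them.

Your supposed repeat does the opposite. The B4 variants disappear, and the stock itself supplies D4 markers in the very region that was in dispute. The new reads thus support the majority directly, and no sign remains that the participant belongs to another lineage. This is the usual outcome, in which the first version of the odd fragment was wrong. You don't need to discover why it was wrong to correct it.

Remove the original fragment 3 reads from the assembly so they can't influence the consensus, and archive them with a note of the replacement. Rebuild the genome with the new reads, run your normal haplogroup check, and sign it off as D4.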